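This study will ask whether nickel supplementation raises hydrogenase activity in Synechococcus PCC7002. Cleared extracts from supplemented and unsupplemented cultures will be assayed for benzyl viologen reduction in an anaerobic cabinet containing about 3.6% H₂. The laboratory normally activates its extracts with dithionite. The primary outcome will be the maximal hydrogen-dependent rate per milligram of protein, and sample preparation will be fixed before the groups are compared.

Untreated Synechocystis extract stalls after about 30 minutes despite anoxia. Anoxic desalting plus 2.5 mM reduced glutathione prolongs that reaction and roughly doubles its maximum, but the benefit may not extend to Synechococcus.

We will therefore assay one extract untreated, desalted, with glutathione, and with both treatments, at equal protein for 200 minutes, always excluding air. Dithionite activation and a thiol-only blank will run alongside, and matched hydrogen-free blanks will be subtracted. We will retain dithionite unless it is outperformed. Otherwise, we will adopt the winning treatment, preferring one step if it equals both.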